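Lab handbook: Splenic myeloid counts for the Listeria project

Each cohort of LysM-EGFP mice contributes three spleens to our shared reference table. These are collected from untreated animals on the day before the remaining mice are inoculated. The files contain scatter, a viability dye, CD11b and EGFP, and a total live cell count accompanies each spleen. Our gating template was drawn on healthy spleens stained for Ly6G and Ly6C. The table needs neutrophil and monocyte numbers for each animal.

Use the usual template, counting EGFP-high cells as neutrophils and EGFP-intermediate cells as monocytes.

1. Record the animal's treatment and collection day. In established splenic Listeria infection, neutrophils and inflammatory monocytes reach similar brightness, and their histograms largely overlap. These spleens come from untreated mice that never received bacteria, so the resting distinction applies.

2. Run the routine instrument quality control and confirm that the files were acquired at the template's settings. A fixed gate is meaningful only when the fluorescence scale stays the same.

3. Select single, live cells. Doublets can combine the signals of two cells, while damaged cells can leak EGFP. Either can put an event in the wrong brightness gate.

4. Select CD11b-positive events and display EGFP on the template's usual axis. This focuses the count on myeloid cells and shows the intermediate and high populations, which normally sit severalfold apart.

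5. Apply the two saved gates. They were drawn against Ly6G and Ly6C in healthy spleen, which is the same tissue and condition as these samples. That agreement is what allows brightness to stand for cell identity here, so no additional staining is needed.

6. Divide the events in each gate by all live single-cell events, then multiply by the spleen's total live cell count. Absolute numbers allow comparison between spleens of different sizes, whereas a percentage can move simply because another population has changed.

7. Enter neutrophils and monocytes separately for each mouse, and label the entries as uninfected spleen. Combining the two would discard a distinction that these files support, and the label tells later users which condition the numbers describe.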